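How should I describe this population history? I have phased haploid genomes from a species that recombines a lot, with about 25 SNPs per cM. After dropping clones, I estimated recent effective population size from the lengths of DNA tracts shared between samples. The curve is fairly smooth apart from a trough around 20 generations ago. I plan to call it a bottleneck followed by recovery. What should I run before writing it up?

Check for immediate relatives first. In IBDNe, identity-by-descent (IBD) segments whose common ancestor lived under 1.5 generations ago can help create that trough, even with an accurate caller. Segments from g generations ago average 50/g cM, which makes errors near 2.5 cM look guilty, but an artifact's position need not match the age of its cause.

1. Call segments with hmmIBD. At your marker density, other callers can miss short segments, causing oscillations and inflated older estimates. If you must use one, grid-search its marker-density thresholds in simulations for low, balanced false positive and false negative rates.

2. Keep the minimum length near 2 cM. A 4 cM cutoff may look smoother, but it retains relatives' long segments while widening intervals or pulling older estimates down.

3. Simulate a smooth history matching your sample size, recombination rate and marker density. Save the genealogies.

4. Identify true segments younger than 1.5 generations. Remove them from the true set, and remove called segments that overlap them in the same genome pair.

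5. Run IBDNe on both sets before and after removal. Differences between true and called segments reflect calling error, while the change after removal reflects relatives. Removal can shrink the trough greatly, though some may remain.

6. Your real segments have unknown ages, so calculate each pair's total IBD length divided by the genome's map length. Dropping clones left any siblings, which often share 0.25 to 0.5. Remove one member of each pair above a threshold, trying several, such as 0.5, 0.35 and 0.2, and rerun. This proxy is unvalidated and excessive pruning can inflate recent estimates, so calibrate it in your simulations.

7. Report the broad trend and flag the trough as a possible artifact of relatives. A real bottleneck remains possible, but claiming one needs independent evidence.

Support comes from limited simulations without genotyping error or explicit life-cycle inbreeding, and other labs' results are mixed. There is no general correction factor, so use steps 3 to 5 to check your own case.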